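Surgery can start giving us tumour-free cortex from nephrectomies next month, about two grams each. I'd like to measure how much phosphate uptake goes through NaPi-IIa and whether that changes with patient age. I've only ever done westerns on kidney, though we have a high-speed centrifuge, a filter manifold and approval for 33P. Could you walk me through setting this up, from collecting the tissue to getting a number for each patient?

I'd use brush border vesicles, practising on animal kidney first. With ethics approval and consent, collect cortex on ice, record age, sex, eGFR and ischaemia time, and snap-freeze.

Homogenise in mannitol/HEPES/EGTA, add 12 mM magnesium chloride, and ice for 15 minutes. Spin at 2,400 g for 15 minutes, then the supernatant at 30,000 g for 30. Repeat, resuspend in buffered 300 mM mannitol, and look for tenfold alkaline phosphatase enrichment.

Measure triplicate 10-second uptakes with 50 µg protein and 0.1 mM 33P-phosphate in 100 mM sodium, potassium, or sodium plus a selective NaPi-IIa inhibitor, such as BAY-767 or PF-06869206 (titrate first). Don't substitute LC-1, which also blocks NaPi-IIb and NaPi-IIc and so overstates human NaPi-IIa. If you run it alongside, its extra inhibition estimates NaPi-IIb/c.

Each patient's number is sodium uptake minus selectively inhibited uptake, in pmol/mg/second. Include a pooled reference every run so drift can't mimic ageing.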